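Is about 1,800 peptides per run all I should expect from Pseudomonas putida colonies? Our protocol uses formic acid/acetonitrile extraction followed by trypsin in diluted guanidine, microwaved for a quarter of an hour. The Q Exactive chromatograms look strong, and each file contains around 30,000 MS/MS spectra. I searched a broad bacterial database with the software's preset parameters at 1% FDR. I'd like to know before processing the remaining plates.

Your quarter-hour microwave digest in guanidine is what stands out. It can leave heavily miscleaved peptides in the majority, while presets usually allow just two missed cleavages. Search again allowing five, with a maximum peptide mass around 6,000 Da. You could plausibly get two to three times as many peptides, although protein counts may grow less.

Don't judge digestion from your current hits, since anything with too many uncut sites was excluded before scoring. Export all fragmented precursors from the raw file and make a histogram of z × (m/z − 1.0073). If something like half exceed 3,000 Da, incomplete cleavage is likely. Widen the length and charge limits to accommodate them.

The size of the benefit isn't established across laboratories, so run a couple of files at each limit from two to five, changing nothing else and keeping 1% FDR. Continue upward if needed, and adopt the lowest value where counts level off. Stopping at three could cost you a third of the peptides. Finally, confirm that the new matches really contain extra uncut sites and stand well clear of decoy scores.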